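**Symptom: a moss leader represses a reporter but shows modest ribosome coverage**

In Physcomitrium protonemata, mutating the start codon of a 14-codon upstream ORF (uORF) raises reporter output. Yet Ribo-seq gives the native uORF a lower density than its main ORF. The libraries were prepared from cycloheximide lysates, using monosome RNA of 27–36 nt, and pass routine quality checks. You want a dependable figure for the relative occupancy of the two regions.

The first instinct is to sequence deeper. That reduces noise but cannot recover fragments left in the gel. Ribosomes with vacant A-sites protect only about 21–25 nt, even with cycloheximide. Expect these footprints to be a minor class, though they can reach about half. Because they can be enriched near starts, and possibly at stops and in leaders, a tiny uORF probably loses a larger share than its main ORF does. Neither periodicity nor replicate agreement will warn you.

**Remedy**

1. Titrate RNase I until sucrose gradients show both monosome and disome peaks.
2. Excise 20–38 nt from the monosomes. This is the essential change. Also excise 50–75 nt from the disomes.
3. For every read length, plot both ends around stop codons. Define short and long classes that share 5′ ends and differ by about 8–12 nt at their 3′ ends.
4. Confirm that short reads are periodic. Normalize each class separately, then look for short-read enrichment at starts, the first 25 or so codons, and stops. A small short-read peak does not mean failure.
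5. Calculate short, long and combined reads per codon in both ORFs. Report the combined ratio beside the long-only ratio.
6. Inspect disomes separately at the uORF stop. Collided pairs have 5′ ends about 30 nt upstream of the monosome 5′ end. Pairs spaced by one or two codons lie 33 or 36 nt upstream.

**If you cannot remake the libraries**

Give the ratio with its size window, noting that it is probably an underestimate, possibly a slight one. Trimming start and stop peaks leaves any early-codon bias. Comparing against the main ORF's first 14 codons is a reasonable but untested sensitivity check.

**Caution**

These patterns come mainly from one lab's flowering-plant data, other labs' results are mixed, and the uORF bias lacks a direct test. Let steps 4 and 5 decide whether it applies in moss.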